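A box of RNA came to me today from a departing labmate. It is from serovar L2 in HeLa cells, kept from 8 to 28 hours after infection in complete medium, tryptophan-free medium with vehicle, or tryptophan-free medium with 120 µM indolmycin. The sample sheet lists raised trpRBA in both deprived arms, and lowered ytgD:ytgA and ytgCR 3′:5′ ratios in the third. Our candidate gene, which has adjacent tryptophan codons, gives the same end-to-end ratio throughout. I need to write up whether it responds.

A flat ratio would worry me if the bacteria had only been moved to tryptophan-free medium and the sole evidence of starvation were trpRBA or persistence. Those responses can appear without any ytgCR polarity. But this box includes an indolmycin arm, and that very RNA shows polarity both across the ytg operon and within ytgCR. The treatment could produce the effect, so I can do the ordinary analysis without growing anything new.

First, I'll confirm from the primer records that both amplicons lie inside the candidate, on either side of its tryptophan codons, and amplify at 95–105% efficiency. I'll also look over the wells without reverse transcriptase for DNA contamination.

Second, I'll average the technical wells and calculate 2^(Ct5′ − Ct3′) for each biological replicate. Both ends come from the same cDNA, so input amount cancels.

Third, I'll divide each treated ratio by its matched complete-medium ratio. Comparing indolmycin with vehicle will isolate the drug's contribution. I'll calculate confidence intervals on the Ct differences and convert them to fold changes, so readers can see how large a drop we could have missed.

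Fourth, I'll plot the two ytg ratios beside the candidate, each relative to its own fed baseline. That matters because ytgD is well below ytgA even in fed bacteria.

Specificity checks with groEL_1 and ompA, or a bicyclomycin rescue, would help me interpret a drop in the candidate. With no drop to explain, they needn't hold up the report.

If the routine checks pass, I'll write that the candidate showed no detectable polarity under indolmycin treatment that polarized ytgCR. That is a believable result, since consecutive tryptophan codons don't always produce polarity. I'll state the strain, dose and treatment window and send it off.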